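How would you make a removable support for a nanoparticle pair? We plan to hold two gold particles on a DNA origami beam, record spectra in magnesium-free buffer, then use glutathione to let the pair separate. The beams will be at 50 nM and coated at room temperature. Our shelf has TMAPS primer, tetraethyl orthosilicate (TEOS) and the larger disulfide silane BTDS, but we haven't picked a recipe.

Best answer: Having both a permanent and a breakable building block invites you to tune the coat by mixing them. The catch is that blocks seldom attach equally fast, and the early arrivals can link into a shell that needs no help from the latecomers. TEOS probably attaches first here. Your beams could stay rigid after reduction, and the unchanged spectrum might persuade you that the gold particles had stuck together.

Just one TEOS per five BTDS can leave coated origami crystals undissolved by glutathione. The picture across labs is uneven, so a blend would need its own trial on your beams.

Start without TEOS, and pay for the slower chemistry in reagent and time. Multiply origami concentration by volume and nucleobases per beam. Add six times that amount of TMAPS, then 125 times that amount of undiluted BTDS, and rotate for four days. Treat one portion with fresh 10 mM glutathione for three hours and leave another unreduced. Wash both, allow at least three hours in magnesium-free EDTA buffer, and confirm by gel that only the reduced beams come apart.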